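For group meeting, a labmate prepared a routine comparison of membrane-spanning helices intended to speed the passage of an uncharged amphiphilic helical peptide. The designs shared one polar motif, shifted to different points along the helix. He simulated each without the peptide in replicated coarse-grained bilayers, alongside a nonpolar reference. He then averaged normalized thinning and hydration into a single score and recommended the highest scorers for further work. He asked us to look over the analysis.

Combining thinning with hydration gives little protection, because both can miss the same effect. A polar motif at the bilayer's middle leaves fewer lipid tails there while drawing in little water. That sparser core is easier for the peptide to traverse, so his score is likely to penalize some of his best helpers.

The main repair is to add a tail count. He should take a disk around the helix, 2.0 nm in radius and extending 0.5 nm to either side of the midplane, and find the mean number of tail beads inside. The larger the deficit relative to the reference, the higher the design should rank. Water, in a region of radius 2.5 nm extending 2.0 nm to either side, becomes the tiebreaker. When the gaps are within replica error, the deeper motif should win.

He should avoid any blended score until he has calibrated its weights against his own barriers. Reports from other groups are also inconsistent, so he should compare the new leaders with the most hydrated helix in free-energy calculations.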